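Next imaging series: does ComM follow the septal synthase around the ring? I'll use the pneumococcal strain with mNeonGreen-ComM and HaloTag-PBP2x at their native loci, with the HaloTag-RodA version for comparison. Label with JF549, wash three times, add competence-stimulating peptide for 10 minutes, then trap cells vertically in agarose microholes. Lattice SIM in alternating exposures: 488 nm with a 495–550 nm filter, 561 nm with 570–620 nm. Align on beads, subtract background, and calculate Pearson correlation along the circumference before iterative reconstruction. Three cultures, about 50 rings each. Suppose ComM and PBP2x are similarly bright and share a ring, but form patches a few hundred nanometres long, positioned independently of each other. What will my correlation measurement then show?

The first thing I would consider is whether either label appears in the other's channel, since that would create matching patches. mNeonGreen has an emission tail in your red window, but it is essentially unexcited at 561 nm. JF549 absorbs weakly at 488 nm, but emits very little below 550 nm. With alternating exposures, each leak is therefore suppressed by either excitation or filtering. At similar brightness, you would need leakage of roughly ten percent to add a correlation of about 0.1, and I would expect around a percent or less.

The microholes could also do more than hold the cells. A tilted ring passes in and out of focus, dimming both colours in the same places. As a rough estimate, a 10 degree tilt moves the edges of a 1 µm ring by less than 100 nm, which is small against the axial resolution. That shared modulation should be weak beside distinct patches, although visibly tilted or squashed rings could give positive values and are worth excluding.

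Finally, residual JF549 and agarose can contribute background. After three washes this should be faint and smooth, and Pearson correlation ignores a uniform offset. Sharing a ring would itself give a strong correlation if you included the dark centre and surroundings, but sampling along the circumference avoids that. Optical blur broadens independent patches without systematically aligning them, and measuring before iterative reconstruction avoids any shared artefacts from that step.

You should see correlations centred near zero. A circumference of roughly 2–3 µm holds only about five to ten independent patch lengths, so individual rings will scatter widely, with values around plus or minus 0.3–0.4 being ordinary. Across about 150 rings, the mean should settle close to zero and resemble what you get by rotating one channel's profile randomly against the other. Your measurement should correctly report that ComM and PBP2x are positioned independently.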